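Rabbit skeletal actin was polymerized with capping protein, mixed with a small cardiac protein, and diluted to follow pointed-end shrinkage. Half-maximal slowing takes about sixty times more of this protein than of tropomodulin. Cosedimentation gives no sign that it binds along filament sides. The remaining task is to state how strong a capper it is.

Calling it sixty times weaker would mistake protection for affinity, even with side binding excluded. Net growth equals k_on[actin] − k_off. Dilution makes the first term small, leaving inhibition of addition unmeasured. That inhibition can require 100 to 250 times less protein, which would erase a sixtyfold deficit.

Restore the first term by giving barbed-end-capped seeds 2 µM actin. Titrate each capper upward from low nanomolar concentration c, fit relative initial slopes to 1 − A·c/(K + c), where A is maximal inhibition, and compare midpoints K. Evidence covers one protein family, so measure the gap yourself.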